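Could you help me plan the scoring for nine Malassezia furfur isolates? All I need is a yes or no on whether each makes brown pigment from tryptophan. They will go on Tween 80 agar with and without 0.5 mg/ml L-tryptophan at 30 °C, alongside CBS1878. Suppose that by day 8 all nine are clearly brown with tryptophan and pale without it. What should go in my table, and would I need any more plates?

Brown colour on these plates appears when the yeast converts tryptophan into pigments, and how much you see depends on both the strain and the agar beneath it. The tryptophan-free plate tells you whether the colour depends on the supplement.

That dependence on the agar causes trouble when an isolate stays pale. CBS14141 looks weak on plain Tween 80 agar at up to 0.5 mg/ml tryptophan, yet browns dose-dependently on peptone-free modified Dixon or minimal agar. CBS1878 browns on all three, so a good control cannot exclude a false low producer. A pale isolate seen only on Tween 80 agar has to remain unclassified until it is tested on one of those other media.

In the outcome you describe, however, all nine brown. You would be making no negative calls, so there would be none that could be false. Go ahead as you intended.

1. Plate equal inocula of each isolate, and of CBS1878, on your Tween 80 agar with and without 0.5 mg/ml L-tryptophan.

2. Incubate the pairs together at 30 °C, and inspect them on days 4 and 8.

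3. Judge the colonies and the surrounding agar against the same isolate's tryptophan-free plate. Confirm that each of the nine is brown with the supplement and pale without it.

4. Enter "yes" for each isolate that shows this contrast, and note the medium, dose, temperature and reading day.

5. Keep the table to the question you asked. A lighter brown on this agar should not become a "low producer" entry, because comparing strength is a separate job that belongs on peptone-free modified Dixon or minimal agar.

A second medium could not overturn pigment formation that you have already seen. With all nine pairs showing the contrast, record nine producers and finish the screen without pouring more plates.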